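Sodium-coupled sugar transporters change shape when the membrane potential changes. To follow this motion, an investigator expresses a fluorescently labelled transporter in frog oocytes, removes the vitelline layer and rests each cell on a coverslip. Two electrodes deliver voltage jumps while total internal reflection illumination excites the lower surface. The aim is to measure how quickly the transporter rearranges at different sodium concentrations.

The customary albumin coating reduces sticking but leaves only nanometres of saline beneath the cell. This resistive film delays charging, making transporters look sluggish although the electrodes report a fast clamp. The membrane needs a hydrated, conductive spacer that keeps it within the roughly 100 nm illuminated layer. Polyethylenimine of molecular weight about 750,000 provides one, despite its positive charge. Treat clean glass with about 8.6 mg/mL in saline for 30 minutes, rinse thoroughly and keep it wet. Submillisecond clamping is unproven, so time the underside's response with the voltage dye di-8-ANEPPS.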